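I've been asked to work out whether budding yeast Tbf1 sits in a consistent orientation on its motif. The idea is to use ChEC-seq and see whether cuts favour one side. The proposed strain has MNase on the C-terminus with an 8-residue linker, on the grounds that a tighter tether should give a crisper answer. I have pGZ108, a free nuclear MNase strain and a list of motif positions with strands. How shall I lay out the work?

I can't read a direction from a fusion that doesn't cut. Going from 33 residues to 8 leaves some yeast factors' patterns essentially unchanged, but it can also leave no detectable cleavage. Nobody has pinned down why, so a predicted terminus-to-DNA distance won't settle it for Tbf1. The long linker is my default.

1. I'll fuse MNase residues 83–231 through the 33-residue pGZ108 linker, triple FLAG included, and build the short version beside it. I'll sequence-verify the strains and confirm that free MNase is expressed at least as highly as Tbf1.
2. I'll treat cells with 0.1% digitonin for 5 minutes at 30°C and start digestion with 2 mM calcium chloride. Each aliquot gets an equal volume of stop solution containing 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS.
3. The deciding step is a gel of DNA from all three strains, before and 2.5 minutes after calcium. If both fusions smear more than free MNase, I can take either forward. If just one does, I'll use it. If neither does, I'll look at expression, permeabilisation and longer digestion, then try the N-terminus.
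4. For libraries I'll take a short time course alongside free MNase, including 30–40 seconds, which suits strong sites of abundant factors before signal over background drops.
5. I'll sequence small fragments, multiply the end counts at each base by genome size divided by mapped fragments, and subtract the identically normalised control.
6. I'll orient the motifs, average 100 bp windows centred on them, and compare the flanks.

To change the pattern, I'd try moving the tag, since for Reb1 the terminus affects cut position more than linker length does. I'll call the short fusion crisper only if sequenced profiles of both show it.

Both constructs go on the order. If there's no time for the gel, I'll map Tbf1 with 33 residues.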